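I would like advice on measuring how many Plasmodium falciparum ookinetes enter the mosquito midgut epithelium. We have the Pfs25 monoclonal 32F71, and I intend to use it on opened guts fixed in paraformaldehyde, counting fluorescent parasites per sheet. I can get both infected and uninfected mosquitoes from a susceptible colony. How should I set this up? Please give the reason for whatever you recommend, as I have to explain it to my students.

Most people would stain the sheets and rely on uninfected controls. However, 32F71 misses ookinetes in these sheets, so infected and uninfected guts both look blank. The evidence comes from one protocol, and the reason is unsettled: fixation might alter the epitope, antibody might not penetrate, or autofluorescence might mask the signal. Put known infected mosquitoes through your exact procedure during invasion, reserving some for oocyst counts on day 10. Many oocysts after blank sheets mean that detection failed. Use Giemsa-stained serial sections until your stain shows ookinetes within the epithelium.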